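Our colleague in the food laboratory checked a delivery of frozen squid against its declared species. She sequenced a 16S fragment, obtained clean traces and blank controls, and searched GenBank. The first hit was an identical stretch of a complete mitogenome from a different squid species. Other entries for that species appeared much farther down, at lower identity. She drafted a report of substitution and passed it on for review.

The telling detail is that only one record of the reported species matches closely. If the squid belonged to that species, its other records should usually be close too. The mitogenome may carry the wrong name, in which case the supplier could be wrongly accused. Clean blanks cannot test a database label, and neither genome length nor a stricter identity threshold protects against this.

Hold the report. Gather several sequences from independently identified vouchers of the declared species, the reported species and other plausible traded squid. Confirm that each species has coverage of this 16S fragment, because one without it can never appear as a hit. Align only the amplified region, including that stretch of the mitogenome, and build a maximum-likelihood tree with bootstrap support.

If the mitogenome falls outside its supposed species, withhold it and repeat the identification. That position alone does not prove an error, as it could represent a divergent lineage. Sequence COI, compare it with separate voucher records, and report substitution only if both markers support it.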